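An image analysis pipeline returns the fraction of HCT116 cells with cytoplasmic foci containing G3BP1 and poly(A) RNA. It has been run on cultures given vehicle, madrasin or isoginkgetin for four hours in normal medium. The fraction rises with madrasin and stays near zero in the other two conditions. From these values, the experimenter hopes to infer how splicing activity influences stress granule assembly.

Let s be the probability that a cell is stressed, a its probability of then assembling granules, and q its probability of containing other puncta with the same markers. Assuming independence, the scored fraction is

F = sa + (1 − sa)q.

In normal medium s is about zero, so F ≈ q. The quantity of interest, a, has dropped out, and F can rise even while a collapses.

Recovering a requires two changes. First, remove q by counting only foci also enriched for eIF3b, eIF4B and RPS6, which madrasin puncta lack. Since noncanonical granules can lack eIF3, weigh this with eIF2α phosphorylation and sensitivity to cycloheximide (100 μg/ml, 30 min) and ISRIB (5 μM, 3 h pretreatment). Madrasin puncta resist both.

Second, and decisively, push s toward one with arsenite (0.25 mM, last 30 min), keeping unchallenged partners for every condition. Confirm that eIF2α phosphorylation still rises. Now F ≈ a, so F(drug + arsenite)/F(vehicle + arsenite) estimates the remaining capacity.

Expect a ratio far below one with 100 μM isoginkgetin. That expectation rests chiefly on one cell line, so vary dose and time.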